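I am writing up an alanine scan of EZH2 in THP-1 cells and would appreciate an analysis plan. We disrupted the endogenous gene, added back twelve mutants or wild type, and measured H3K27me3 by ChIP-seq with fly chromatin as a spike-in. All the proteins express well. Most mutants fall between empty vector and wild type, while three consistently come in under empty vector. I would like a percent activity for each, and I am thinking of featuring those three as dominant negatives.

The telling detail is that three well-expressed mutants leave less H3K27me3 than adding no EZH2 at all. Ordinary inactive protein can do that. EZH1 can build up after EZH2 knockout and decline on rescue regardless of catalytic activity, possibly because incoming EZH2 takes back the shared PRC2 subunits. Empty vector would then be an inflated floor, making inactive mutants negative and understating your intermediate ones too.

I would rebuild the scale around a known dead enzyme.

1. Clone EZH2 Y731F, verifying the position in your isoform. It disables the active site while leaving the binding surfaces alone.
2. Set up fresh bulk populations with this construct, wild type, your mutants and empty vector, plus a control-guide population. Introduce guide and rescue at the same time.
3. Use a linked fluorescent marker to sort for equal, roughly endogenous expression. Sorting at one week and collecting at two is a workable schedule.
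4. Repeat the westerns and add co-immunoprecipitation for every construct, including Y731F. Probe for EZH1 in all populations and look for similar levels across the rescues. Judge non-assembling mutants against empty vector, since retained EZH1 can imitate partial function.
5. Quantify fly-normalized signal over one unchanging list of targets, and confirm that wild type restores about the control-guide level.
6. Score each independent replicate as 100 × (mutant − Y731F)/(wild type − Y731F), showing empty vector as a separate bar.

If your three mutants match Y731F, report them as inactive in cells, with no special dominant-negative claim. They might still methylate free histones if their defect is in nucleosome contact.

An empty-vector bar above zero does not mean the knockout failed. This behavior has not been established across cell types, and EZH1 has not been shown to cause it, so let that bar and your blots tell you how much it matters in THP-1.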